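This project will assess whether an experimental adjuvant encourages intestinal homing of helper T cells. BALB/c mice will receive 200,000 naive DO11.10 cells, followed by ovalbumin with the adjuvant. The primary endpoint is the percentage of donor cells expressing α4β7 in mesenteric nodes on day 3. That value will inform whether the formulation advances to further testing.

Before interpreting the endpoint, we will compare identically immunized recipients of 5,000, 50,000 and 200,000 cells on days 3 and 5. With OT-II cells and intraperitoneal ovalbumin plus poly(I:C), abundant precursors raise early nodal α4β7 frequency, opposite to what competition predicts. The increase vanishes by day 5, without detectable changes in CXCR5 frequency or relative egress. Whether our system behaves likewise is unknown. We will therefore estimate high-dose minus low-dose percentages on each day, with confidence intervals, and base advancement on the smallest adequately measurable transfer.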